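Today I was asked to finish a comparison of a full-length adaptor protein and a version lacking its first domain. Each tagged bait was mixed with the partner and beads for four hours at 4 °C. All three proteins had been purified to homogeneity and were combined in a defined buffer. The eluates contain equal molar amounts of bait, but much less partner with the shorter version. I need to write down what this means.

Could the shorter bait have disappeared during binding? That can happen in mammalian lysate, where proteasomes escape ordinary inhibitor cocktails and may selectively destroy a truncation. These tubes held only purified proteins, however, and both baits came back equally well. There is no reason to repeat anything with MG-132.

I'll quantify the partner bands as usual, subtract the background on beads without bait, and compare recovery per mole of bait. The straightforward reading stands: removing the first domain weakens partner binding under these conditions.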